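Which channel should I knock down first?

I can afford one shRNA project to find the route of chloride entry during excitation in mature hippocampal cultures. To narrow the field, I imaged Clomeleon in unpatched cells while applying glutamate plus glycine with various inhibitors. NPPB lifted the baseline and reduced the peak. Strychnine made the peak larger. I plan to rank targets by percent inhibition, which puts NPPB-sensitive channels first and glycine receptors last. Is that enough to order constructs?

Your stimulus contains glutamate, and the cells' voltage was free to move. Open glycine receptors act as a shunt that restrains excitation. Strychnine removes it, so the same mixture can depolarize much further and drive more chloride through other routes. Glycine receptors could therefore carry substantial chloride and still come last in your ranking. NPPB can also depolarize neurons, so do not write off its baseline shift as acid quenching.

Do the following before ordering. Steps 2 and 3 matter most.

1. Obtain a steady baseline in tetrodotoxin and matched vehicle. Add each inhibitor alone and let the ratio settle, allowing three to four minutes for NPPB. Report that shift, and measure evoked peaks from the new level.
2. Rerun the treatments with bath chloride reduced to about 8 mM using gluconate. Losing the increase supports real entry, while keeping it suggests pH or optical interference. Add a pH indicator, since the swap can change pH too.
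3. In current clamp, apply inhibitor, agonists, and both together. Greater depolarization in strychnine could explain its larger peak. If the agonists reach the same voltage in NPPB, its smaller peak cannot just be weaker excitation.
4. Find the resting and chloride reversal potentials with gramicidin patches. Passive entry requires a voltage positive to reversal, which may not hold in chloride-loaded cells.
5. Give 20 mM potassium for one minute to see whether depolarization mimics the increase. This is only suggestive, because potassium also slows KCC2 extrusion.
6. Tabulate baseline, peak and recovery separately for several inhibitors, as none is specific. A raised baseline with poor recovery can also reflect impaired extrusion.

Choose a target whose different inhibitors reduce the peak at comparable voltage. The evidence that depolarization causes NPPB's baseline rise is thin, so check whether the rise survives voltage clamp.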